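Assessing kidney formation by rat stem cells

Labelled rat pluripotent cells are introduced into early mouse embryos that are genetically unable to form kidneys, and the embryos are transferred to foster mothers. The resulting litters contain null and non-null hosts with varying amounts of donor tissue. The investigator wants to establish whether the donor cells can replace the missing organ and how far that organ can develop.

With rat donors in mouse hosts, the contribution needed for rescue also appears to be lethal. Kidneys require roughly 30–40% tail chimerism, and such embryos are not expected to outlive E14.5.

1. Choose Osr1-null hosts where possible, because both nephron and ureteric lineages are vacant and rat cells can fill them.
2. End the pregnancy at E13.5. Waiting for clearer anatomy can eliminate every rescued embryo.
3. Log viability, genotype and kidney number individually, since even non-null chimeras sometimes lack kidneys.
4. Quantify labelled tail cells by flow cytometry. Tail reflects renal contribution, whereas lung misleads.
5. Chart kidney number against that percentage, and give the rescued fraction of live null chimeras above and below the point where kidneys appear. Pooling hides rescue among weak chimeras. The quoted threshold comes from limited material, so locate your own, and withhold a negative verdict if no null approaches 30–40%.
6. Follow development in filter culture, using DMEM with 10% serum for five to seven days. Staining for WT1, PAX2 and LTL then shows differentiation, although it cannot prove function.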